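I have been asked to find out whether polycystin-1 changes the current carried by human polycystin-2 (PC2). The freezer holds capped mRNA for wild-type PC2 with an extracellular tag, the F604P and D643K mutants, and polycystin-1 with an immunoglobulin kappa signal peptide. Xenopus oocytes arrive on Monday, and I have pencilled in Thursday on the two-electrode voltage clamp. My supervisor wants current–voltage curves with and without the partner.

The routine would be to record on Thursday and switch to F604P if wild type looks silent. But wild type can be undetectable at days 3–5 even with 90 ng, and then give measurable current on its own at day 7. F604P could also reverse my answer. This polycystin-1 construct roughly doubles wild-type current and reduces outward rectification, whereas it lowers the mutant's inward current and increases its rectification. I will move my main booking to the following Monday.

I will inject 90 ng of wild-type mRNA, as 50 nL at 1.8 µg/µL, keeping that dose constant when I add polycystin-1. Any F604P group gets 30 ng, since 60 ng can kill most cells. Plenty of spares and water-injected controls will go into ND96 with antibiotic at 16–18 °C, a conventional choice.

The timing comes from one laboratory, which shook its oocytes continuously. In my first batch I will therefore try 30, 60, 90 and 120 ng at days 5 and 7, looking for healthy cells that clearly exceed same-age controls.

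Calcium reduces the current, so my bath will be buffered 100 mM NaCl with none added. From −50 mV, I will apply 400 ms steps from −100 to +100 mV in 20 mV increments and measure at each step's end.

Old oocytes can leak, so I need evidence of identity. My strongest check is D643K, which should suppress the current at a 1:1 mRNA ratio and leave background unchanged alone. Scaled control and PC2 curves should diverge above about +25 mV, and 100 mM KCl should increase inward current and straighten the curve. Reversal potentials should give the permeability order K⁺ > Na⁺ > Ca²⁺ > NMDG⁺, with 10 µM T16A(inh)-A01 partly blocking calcium-activated chloride current. Finally, I will stain the tag in unpermeabilized cells.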